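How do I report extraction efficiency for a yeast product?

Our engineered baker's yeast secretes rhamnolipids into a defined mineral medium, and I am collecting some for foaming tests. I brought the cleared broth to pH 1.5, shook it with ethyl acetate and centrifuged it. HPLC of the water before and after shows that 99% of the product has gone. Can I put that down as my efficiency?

Assay the ethyl acetate itself, and report organic mass divided by starting mass, calculating each as concentration times measured volume. Rhamnolipid can leave the water yet apparently lodge in an interphase, a probably protein-rich layer between the liquids, which can cost half your product.

Both excess and insufficient acid encourage this layer, so aim for pH 3.0. That target rests on limited evidence from a bacterium. For your yeast, extract triplicates at pH 2, 3, 4 and 5, and keep the setting with the highest organic recovery and cleanest boundary.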